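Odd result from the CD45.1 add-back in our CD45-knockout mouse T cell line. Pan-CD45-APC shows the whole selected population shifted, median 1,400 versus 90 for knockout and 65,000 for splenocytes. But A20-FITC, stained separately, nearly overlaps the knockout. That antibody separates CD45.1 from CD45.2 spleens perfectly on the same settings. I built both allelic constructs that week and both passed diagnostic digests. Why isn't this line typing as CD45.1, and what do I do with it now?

Most likely, expression is too low for A20-FITC to detect. Your pan-CD45 signal is only about 2% of the splenocyte level, and 2% of a FITC signal can easily disappear into a cell line's autofluorescence. The other real possibility is that you swapped the constructs, since routine digests won't distinguish the alleles.

1. Restain with A20 in APC or PE, and separately with anti-CD45.2 (clone 104) in the same colour. Include the knockout and both spleens. A shift with A20 confirms CD45.1, while a shift with 104 indicates the wrong allele.

2. Send both plasmids for whole-plasmid sequencing, which will also reveal mutations affecting the epitope or trafficking. Sequence the allelic region from the line's cDNA too, using a vector-specific primer, because a swap could have happened at transfection.

3. If it is CD45.1, keep the line, but address the low expression before functional work. Sort the brightest few percent on pan-CD45 and check that they stay bright. If they don't, rebuild with an EF1α or MSCV promoter and link the selection marker to CD45, especially if you used CMV, which often silences in T cells.

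4. If it is CD45.2, relabel it and remake the add-back from sequenced plasmid, checking its partner line too.

Freeze some now, and match the two allelic lines for pan-CD45 intensity before comparing them.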